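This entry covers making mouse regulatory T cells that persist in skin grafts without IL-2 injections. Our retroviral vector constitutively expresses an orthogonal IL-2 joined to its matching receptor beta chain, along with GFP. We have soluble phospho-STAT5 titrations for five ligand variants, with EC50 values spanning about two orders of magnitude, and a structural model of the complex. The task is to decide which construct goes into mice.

Those titrations come from adding ligand to receptors already on the cell surface. A fusion exposes its receptor to ligand from synthesis onward, and the ranking can reverse: a weak variant may sustain signaling while a potent one leaves cells effectively starved. Evidence is limited to two variants in one mouse system, so screen for it.

1. Clone the whole series, especially the seemingly useless variants. Provisionally expect a weak one to lead.
2. Pair each with glycine-serine and CD25-derived linkers spanning the modeled gap, because ligands prefer different linkers.
3. Withdraw IL-2 alongside starved and fed controls. Read phospho-STAT5 at 15–18 hours after transduction and on day three to distinguish absent from fading signals.
4. Read GFP-negative neighbors too, since tethered ligands can activate them.
5. Rank by the GFP-positive fraction on withdrawal day five divided by that on day one. Confirm with Bcl-2 and dye dilution, because one positive phospho-STAT5 stain can pass a failing construct.
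6. Check that the winner still responds to native cytokines, and restrict it to regulatory cells, because it can also strengthen autoreactive conventional T cells.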